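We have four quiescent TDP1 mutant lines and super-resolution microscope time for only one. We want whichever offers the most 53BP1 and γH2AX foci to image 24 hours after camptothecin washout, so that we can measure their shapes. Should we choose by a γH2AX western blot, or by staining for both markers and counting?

Ranking mutants by two related signals makes me pause, because tests that need the same step can fail together. Two antibody-based maps of where a protein binds DNA, for instance, can omit the same occupied sites. Your markers share a pathway, and in some genotypes both fade while double-strand breaks remain. If you were ranking repair, you would need a physical break assay on every line.

But you want foci to photograph. A line that has lost them is equally useless to you whether its DNA is mended or broken, so hidden breaks cannot change your choice. Skip the blot, which can't distinguish foci from diffuse staining. Count at 24 hours and take the line with the most.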